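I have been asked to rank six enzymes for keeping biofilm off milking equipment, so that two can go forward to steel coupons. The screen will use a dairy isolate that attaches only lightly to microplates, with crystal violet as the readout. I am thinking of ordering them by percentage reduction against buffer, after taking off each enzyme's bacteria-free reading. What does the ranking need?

Each absorbance counts all the dye left in a well, whether or not biofilm holds it. PLL lectins in sterile medium retain more than they do in Photorhabdus TT01 cultures, which sends subtracted biofilm below zero. Should my enzymes do likewise, I could crown whichever has the darkest blank.

So I'll check triplicate raw readings for every enzyme and buffer, with and without bacteria. If any sterile set clearly tops its culture, I won't subtract or round up to zero. I'll rank by raw staining relative to buffer cultures, tabulate sterile wells separately, and advance only enzymes that detectably lower culture staining.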